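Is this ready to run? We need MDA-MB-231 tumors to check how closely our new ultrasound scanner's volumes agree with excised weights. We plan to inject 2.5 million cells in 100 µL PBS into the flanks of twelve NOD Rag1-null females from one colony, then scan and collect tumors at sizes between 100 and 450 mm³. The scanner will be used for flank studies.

A design with one implantation site makes me ask whether local conditions could be hiding a difference between animals. With this line, strain effects can disappear in the fat pad, and a stromal gene's effect can go undetected in the flank, so comparisons of hosts need both.

That problem requires different kinds of host to compare, and you have just one. Your comparison is between two measurements of the same tumor, leaving no host effect for the site to conceal.

Go ahead as written. NOD is a good starting choice for flank growth, and your sizes stay below the range where necrosis usually develops. Scan each tumor just before excision and weigh it promptly.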